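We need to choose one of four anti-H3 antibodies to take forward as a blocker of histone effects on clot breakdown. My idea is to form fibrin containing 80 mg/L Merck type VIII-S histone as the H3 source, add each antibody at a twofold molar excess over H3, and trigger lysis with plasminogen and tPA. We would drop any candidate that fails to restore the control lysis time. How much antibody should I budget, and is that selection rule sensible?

Change the target reagent first, or you could discard a good antibody. H3 is only a small part of type VIII-S as measured by tryptic LC-MS/MS, with H4 and H2 variants making up most of it. Those proteins might keep affecting lysis even with every H3 molecule blocked.

Establish whether recombinant H3 alone shifts lysis time in your assay. At 80 mg/L it is 80/15.3, or about 5.2 µM, so a twofold excess requires about 10.5 µM antibody. Include antibody-only controls. If pure H3 has no effect, you will need another readout to rank blockers.

Before using VIII-S as a secondary challenge, compare your lot with known quantities of each core histone by 15% SDS-PAGE. Use a calibrated H3 immunoblot for unresolved bands and LC-MS/MS to confirm identities. Its H3 concentration is 5.2 µM multiplied by the measured H3 mass fraction. Assuming the lot is mixed, try it initially as "80 mg/L mixed core histones".

Choose your antibody by how well it blocks pure H3, and reject none solely for failing against the mixture.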